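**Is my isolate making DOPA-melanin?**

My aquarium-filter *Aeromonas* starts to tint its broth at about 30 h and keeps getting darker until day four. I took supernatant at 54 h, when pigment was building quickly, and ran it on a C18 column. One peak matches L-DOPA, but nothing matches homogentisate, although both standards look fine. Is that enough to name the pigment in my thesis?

**Best answer:** Not yet. Repeat the culture and collect as soon as you can see any tint, which for you is around 30 h.

Rapid darkening sounds like the ideal moment, but colour trails the precursor. Homogentisate probably oxidizes quickly, leaving products that continue to polymerize, so a broth can keep browning with almost none left free. Your L-DOPA peak does not decide the matter, because colourless *Aeromonas* cultures can have it too.

Try 18, 24, 30, 36 and 42 h, adjusting if the new flask colours earlier or later. That series is also your check on the timing, which has been worked out for very few strains. If you get just one injection, use the first tint.

Spin each sample at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, respin and keep at −20°C. Dilute threefold in 10 mM acetic acid, filter, and look at 290 nm. Spike any candidate peak with standard, and run an unpigmented relative for comparison.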